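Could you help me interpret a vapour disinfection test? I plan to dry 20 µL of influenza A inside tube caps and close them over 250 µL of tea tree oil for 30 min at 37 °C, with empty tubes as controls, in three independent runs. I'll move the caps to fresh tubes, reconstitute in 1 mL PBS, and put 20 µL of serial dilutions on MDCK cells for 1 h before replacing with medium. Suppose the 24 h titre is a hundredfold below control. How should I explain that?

Let's follow what reaches the cells. The virus never touches liquid oil, but the dried film and plastic cap can absorb terpenes from the vapour. If enough came along with the inoculum, it could injure the MDCK cells, and we might mistake their poor infection for inactivated virus.

How much would that take? Tea tree oil harms cultured cells at very roughly a few hundredths of a percent, which means a few hundred micrograms in our 1 mL of PBS. We leave the bulk oil behind when we move the cap, and a tiny dried film plausibly holds micrograms to tens of micrograms. Terpenes absorbed into the plastic should mostly stay there during a brief reconstitution. We then dilute serially and remove the inoculum after an hour. Even a borderline concentration in the neat sample would be negligible a dilution or two later, whereas a false hundredfold drop needs about 99% of infections blocked in the wells we actually count. Carryover is therefore an unlikely explanation. Intact monolayers and counts that scale with dilution would bear that out, and a virus-free exposed cap would offer an easy check.

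We might also wonder about losses from drying and warming, which can be substantial for influenza. However, our control caps undergo the same drying, incubation and recovery, so those losses are already in the baseline.

So we should explain the result as tea tree oil vapour reducing the recoverable infectivity of dried influenza A by about 2 logs, or 99%, in 30 minutes at 37 °C. The likeliest cause is that volatile components enter the deposit and damage the envelope or its proteins, although the titre alone doesn't identify the target. The claim applies to near-saturated vapour in a closed tube, which is a much stronger exposure than we would get in a ventilated room.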